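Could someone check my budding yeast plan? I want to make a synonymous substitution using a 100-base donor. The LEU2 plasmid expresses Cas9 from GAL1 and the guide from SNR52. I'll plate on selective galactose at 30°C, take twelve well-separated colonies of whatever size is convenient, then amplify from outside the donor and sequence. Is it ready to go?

Best answer: Convenient colonies are often big ones, and wherever a procedure slows growth, big can mean that the cells escaped it. For that to spoil your picks, there must be an escape route used often enough to fill the large class with failures.

Plasmids that drive nuclease and guide from two GAL1 copies have such a route. The copies can recombine, probably removing editing machinery while retaining the marker. Their large colonies tend to be poorly edited, so people using them should pick small, even for harmless changes.

Your guide runs from SNR52, which leaves just one GAL1 promoter and no second copy to recombine with. A single-GAL1 plasmid can still give mixed colony sizes, but with no detected difference in editing. Go ahead with your twelve, regardless of size, and genotype them as planned.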